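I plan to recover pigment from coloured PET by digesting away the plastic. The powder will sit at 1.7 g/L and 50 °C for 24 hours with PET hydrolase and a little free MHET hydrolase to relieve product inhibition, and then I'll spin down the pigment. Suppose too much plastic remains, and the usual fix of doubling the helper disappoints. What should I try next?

Your recipe treats a problem that develops late, in a digest that ends fairly early. Until an inhibitor has built up, removing it gains almost nothing, so any side effect of the remover dominates. Your helper may be slowing the PET hydrolase before there is much MHET to clear, in which case each increase leaves more plastic in the pellet.

Even small doses can do this at 24 hours, with a moderate dose pulling ahead only at about 48. The liquid does become purer in terephthalic acid, but you are discarding it. Not every lab sees the slowdown, so test it by going down in dose. Hold the PET hydrolase constant, try zero helper and molar ratios of 1:6, 1:3 and 1:2, and measure total soluble products at 24, 36 and 48 hours. If zero leads on the first day, drop the helper or wait for a mixture to pass it.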